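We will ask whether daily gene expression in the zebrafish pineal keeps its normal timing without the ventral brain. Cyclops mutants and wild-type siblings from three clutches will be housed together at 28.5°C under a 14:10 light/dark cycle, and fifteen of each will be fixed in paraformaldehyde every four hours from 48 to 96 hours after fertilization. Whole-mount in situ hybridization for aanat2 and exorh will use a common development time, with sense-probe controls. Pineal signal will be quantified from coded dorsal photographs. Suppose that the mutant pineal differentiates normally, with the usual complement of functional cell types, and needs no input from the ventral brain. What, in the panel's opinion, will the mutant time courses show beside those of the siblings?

Let's draw what the pineal needs to keep time. In zebrafish, its photoreceptor cells both sense light and contain a clock, and they are working by the second day. If those cells differentiate normally and need no ventral input, the mutant has the whole route from light to transcription, whatever has happened to its eyes.

Could the lighting drive the mRNA changes directly and imitate a clock? Light does affect pineal transcription, so this design cannot cleanly separate entrainment from direct driving. For that to mislead us here, though, the mutants would need a broken clock plus a light response that reproduces the normal waveform. We have no reason to expect that in a normally functioning pineal, and our question concerns daily timing under a light/dark cycle. We would need constant darkness only for the further claim that the rhythm free-runs.

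We should also consider that cyclops larvae are malformed and eventually die, so declining health could weaken the late signal. It would have to erase the day/night contrast to hide the timing. They are still living on yolk during this window, so some late dimming is more plausible than a lost rhythm.

We therefore expect the mutant curves to track the siblings' through both cycles. The aanat2 signal should be high at night and low by day, and exorh should follow the siblings' daily profile, also higher at night, with similar amplitudes and no phase shift detectable at four-hour sampling. That would support normal daily timing without the ventral brain.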